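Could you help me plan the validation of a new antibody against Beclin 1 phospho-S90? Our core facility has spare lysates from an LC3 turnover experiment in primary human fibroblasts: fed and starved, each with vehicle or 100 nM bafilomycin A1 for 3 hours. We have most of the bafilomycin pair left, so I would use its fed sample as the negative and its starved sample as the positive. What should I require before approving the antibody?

Change your negative control first. At that dose and duration, bafilomycin can itself trigger S90 phosphorylation in well-fed cells, apparently through reactive oxygen species. A good antibody would then detect a real band in your supposed negative, and you might reject it.

1. Blot all four lysates, and divide each phospho-S90 signal by total Beclin 1.
2. Judge the antibody's response to starvation from the vehicle pair. Look for a faint fed signal and a stronger starved one.
3. Compare the two fed samples. An increase with bafilomycin is no reason to fail the antibody.
4. In fresh fed cultures, give 5 mM N-acetylcysteine for 1 hour before bafilomycin or vehicle, alongside cultures without the antioxidant. If it prevents the increase, an oxidative cause is supported.
5. Settle any doubt about specificity by expressing tagged wild-type and S90A Beclin 1. A specific antibody should not recognize the nonphosphorylatable mutant.

Evidence for this drug response is limited to human cancer lines, so let step 3 tell you whether your fibroblasts share it.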